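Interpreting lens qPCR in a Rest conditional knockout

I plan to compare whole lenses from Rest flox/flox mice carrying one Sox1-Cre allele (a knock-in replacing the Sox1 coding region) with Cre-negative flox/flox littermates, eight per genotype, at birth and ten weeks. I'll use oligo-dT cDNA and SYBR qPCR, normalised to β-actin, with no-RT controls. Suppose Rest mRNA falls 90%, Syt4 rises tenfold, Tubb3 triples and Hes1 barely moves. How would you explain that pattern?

Syt4 and Tubb3 are neuronal genes that REST normally represses, so losing it should raise both. The question is whether anything else in the preparation could do the same.

The Cre allele also removes one copy of Sox1, which drives γ-crystallin expression in lens fibres, and your controls keep both copies. However, the severe lens defects belong to Sox1 nulls, while heterozygous lenses are essentially normal. Half the Sox1 dose, or Cre itself, would have to induce REST targets up to tenfold to explain this, which is unlikely. Cre-positive mice with wild-type Rest would be useful for subtler effects.

Dissection can carry over retina, which is rich in both transcripts and invisible to no-RT controls. A little could matter against the low lens background, but it would have to favour mutants consistently across animals. That is unlikely with clean, intact capsules, and a retinal marker such as Crx would check any damaged or adherent lenses.

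Finally, oligo-dT priming is sensitive to RNA degradation in maturing fibres, and β-actin could shift with fibre health. But a normalisation error moves all targets together, so it cannot produce a tenfold fall, a tenfold rise and a flat Hes1. SYBR also reports primer dimers, but these would tend to inflate the low control values and shrink the induction.

I would read this as efficient Rest deletion with derepression of neuronal genes in the lens. The remaining 10% probably comes from unrecombined cells, adherent tissue or residual transcript, depending on primer position. Syt4 plausibly rises further because it starts nearer to silence, so the fold changes don't rank REST binding strength. Flat Hes1 suggests no large change in that Notch output, although whole lenses could hide a local one. The pattern fits lens cells expressing part of a neuronal programme, without showing that they have become neurons.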